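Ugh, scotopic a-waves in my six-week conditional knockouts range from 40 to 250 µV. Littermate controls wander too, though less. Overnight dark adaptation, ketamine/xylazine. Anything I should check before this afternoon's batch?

Since controls wander too, suspect the recording first, especially electrode contact and temperature.

- Centre the electrodes with the same small drop of gel, and check that impedances match.
- Hold body temperature at 37°C from induction, dose by weight and record at a fixed time, around ten minutes after injection.
- Confirm full dilation, and lubricate immediately to limit lens clouding.
- Cover monitors, keep red light dim and leave at least a minute between bright flashes.

On the first low mouse, reseat the electrodes and repeat one flash. Recovery or a large difference between eyes points to contact. If controls tighten but some knockouts stay low in both eyes, keep those eyes to check deletion and outer nuclear layer thickness, as mosaic Cre could explain the remaining spread.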